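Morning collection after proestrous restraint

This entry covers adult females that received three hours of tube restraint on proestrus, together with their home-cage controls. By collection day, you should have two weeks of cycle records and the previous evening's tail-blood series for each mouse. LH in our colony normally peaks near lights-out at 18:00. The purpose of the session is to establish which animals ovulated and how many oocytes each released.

Never enter a zero after opening only the ampulla. Some stressed mice without an evening surge carry oocytes lower in the oviduct, apparently from early ovulation, and missing them exaggerates blockade.

1. Collect between 10:00 and 11:00. This is 16 to 17 hours after the expected peak, when normally timed oocytes should be in the ampulla.
2. Lift out both oviducts with the ovary and a short uterine segment attached. Cutting closer risks losing part of the tube you may need to search.
3. Inspect the controls for swollen ampullae holding cumulus-enclosed oocytes. They show whether the collection time was suitable.
4. Under the dissecting microscope, nick each swollen ampulla in buffered saline and count the oocytes. The saline keeps them from drying out.
5. **If the ampulla is unswollen or empty, tease apart the entire oviduct with fine needles, and log both number and position.** Oocytes move toward the uterus over time, so their location is your clue to when they were released. Flag damaged tubes, because lost contents can mimic a negative.
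6. Enter "approximately normal timing" for ampullary oocytes, "suspected early" for those further down, or "none detected by collection" when both tubes are completely searched and empty. The last label allows for a later ovulation.
7. Mark a surge when LH exceeds the mean plus three standard deviations of our proestrous morning values. Using our own baseline matches the cutoff to our assay.
8. Cross-tabulate the surge and ovulation scores, because neither guarantees the other. Do not use an estrous smear to break a tie, as it shows only estradiol exposure.
9. Track suspected early cases by cohort. Their frequency is poorly established, and they may be absent from one batch and common in another.
10. Before claiming a shift in timing, collect a further cohort earlier. Location is indirect evidence and cannot show that an early LH surge occurred.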